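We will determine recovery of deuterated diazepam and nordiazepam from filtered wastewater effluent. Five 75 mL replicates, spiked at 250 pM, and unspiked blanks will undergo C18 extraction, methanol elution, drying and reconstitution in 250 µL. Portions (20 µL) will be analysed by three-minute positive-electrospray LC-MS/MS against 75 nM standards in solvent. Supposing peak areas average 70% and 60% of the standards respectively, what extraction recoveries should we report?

I'll start with the concentration factor. Going from 75 mL to 250 µL is 300-fold, so complete recovery of 250 pM gives 75 nM. The standards match, and it is tempting to read off 70% and 60%.

If those numbers turned out wrong despite clean blanks and tight replicates, where would the error be? The blanks show only that nothing in the effluent gives a signal at the deuterated transitions. They can't show whether something changes the signal from drug that is present. I would be comparing drug in wastewater extract with drug in clean solvent, so the area ratio is extraction recovery multiplied by relative ionisation response.

How large could that second factor be? C18 retains surfactants and other organic matter along with the drugs, and each 20 µL injection contains the extractable material from 6 mL of effluent. A three-minute run gives little room to separate it. MS/MS selectivity doesn't help, because suppression happens in the source. Suppression of 30 to 40% would explain the whole apparent loss, and that is entirely plausible here, especially as these fairly hydrophobic drugs should be retained well on C18. Deuteration doesn't correct it either, since the labelled compounds are the analytes themselves and are not being ratioed to a coeluting internal standard.

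So I wouldn't report extraction recoveries from these data. I would report 70% for deuterated diazepam and 60% for deuterated nordiazepam as overall process efficiencies. The true recoveries are probably higher, but they need measuring. I would extract unspiked portions of the same effluent, spike the final extracts to 75 nM, and divide the areas from samples spiked before extraction by those from samples spiked afterwards. Comparing the latter with the solvent standards gives the matrix effect separately.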